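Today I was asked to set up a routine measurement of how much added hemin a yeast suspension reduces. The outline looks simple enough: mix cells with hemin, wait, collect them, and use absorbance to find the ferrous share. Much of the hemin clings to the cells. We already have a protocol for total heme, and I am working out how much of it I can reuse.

A total-heme protocol has no need to preserve oxidation state, since everything gets reduced in the end. Mine does. The customary 40% pyridine, placed straight on yeast, causes a creeping increase in ferrous signal that I would mistake for activity. Leaked cell contents are the likely explanation, though that is unproven. The NaOH can stay, because readings hold fairly well at 10–20% pyridine.

I should think of this as rinsing the outside of the cells. I'll give the pellet 1–2 minutes in 10% pyridine with 0.2 M NaOH, centrifuge straight away, and draw off the liquid. Only that liquid gets topped up to 20% pyridine. If recovery disappoints me, I must resist grinding, sonicating or waiting longer.

I'll also drop the ferricyanide and keep oxygen out throughout. Baseline-corrected A557, divided by its value after dithionite, gives the reduced fraction, and its slope over several hours gives activity. Before the dithionite goes in, I'll scan four times within 15 minutes. Upward drift points to leakage, and downward drift points to air.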